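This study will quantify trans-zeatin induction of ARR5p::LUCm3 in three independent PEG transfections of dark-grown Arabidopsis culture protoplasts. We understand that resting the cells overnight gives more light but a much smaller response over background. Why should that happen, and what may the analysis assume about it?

Each reading reflects the active luciferase in a well, whether made before or after treatment. Enzyme accumulated overnight might therefore mask new synthesis. Alternatively, the plasmid-borne promoter might become less inducible. The loss itself is established, but the analysis will assume neither explanation.

Native type-A transcripts rise roughly fivefold after either rest, so a flat reporter does not imply unresponsive cells. That figure cannot decide the mechanism, however. It concerns mRNA soon after treatment in sorted cells lacking the reporter, so readout, timing or cell population could account for the contrast.

Our endpoints will be AUC(treated)/AUC(mock) and AUC(treated) − AUC(mock), where AUC is the area under the curve for 10 hours after treatment. Missing induction will prompt qPCR of native ARR5, solely to distinguish a reporter problem from a lack of cellular response.

Because a shorter rest helps under either explanation, we will transfect in the morning, add 200 µM D-luciferin 6 hours after washing, and apply 1 µM trans-zeatin or mock one hour afterwards.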